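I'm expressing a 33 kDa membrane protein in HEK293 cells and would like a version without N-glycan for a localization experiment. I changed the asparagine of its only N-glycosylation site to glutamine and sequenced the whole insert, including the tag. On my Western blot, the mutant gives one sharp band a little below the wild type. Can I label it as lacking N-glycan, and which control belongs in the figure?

Digest the wild type with PNGase F and run it beside the untreated wild type and your mutant. A drop to about the mutant's height ties the difference you see to the glycan. Denature in 1% SDS, at room temperature if boiling aggregates your protein, and add excess nonionic detergent before the enzyme, because SDS inhibits it.

A low band needs more care when it could have come from trimming a glycan down to a stub. Even the single GlcNAc left by Endo H, just 0.2 kDa, can visibly slow a membrane protein of this size. In that situation, you would run Endo H and PNGase F digests of a sensitive form side by side to learn whether your gel separates one sugar from none.

Your mutant, however, has glutamine at its only site. No N-glycan is attached there, so no stub can remain, and that calibration is unnecessary. Label it as lacking N-glycan and proceed with localization. A tiny offset from the digested wild type would not change this, since PNGase F leaves aspartate where your mutant has glutamine.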